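Dear student,

A hasty reader would call an overnight digest of protein clumped on beads excellent, because the recovered fragments are so completely cut. Yet it identifies fewer proteins than a brief, hot digest with heat-stable enzyme. Possibly the clumps stay closed, and the quality score ignores whatever never came out.

Likewise, an active antibiotic can look useless against bacteria in tubing implanted under a mouse's skin. Tissue plugs the tube, probably excluding the drug, so the pieces are best split open beforehand. Both methods seem to report only on what their agent can reach.

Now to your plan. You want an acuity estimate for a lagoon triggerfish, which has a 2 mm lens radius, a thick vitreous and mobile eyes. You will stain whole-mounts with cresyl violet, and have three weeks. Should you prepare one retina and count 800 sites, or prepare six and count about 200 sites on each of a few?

Your dye must also pass whatever covers its target. Leftover vitreous is probably your plugged tube, and handsome peripheral staining is your well-cut digest, describing only the accessible part. Missed cells would lower your acuity estimate, and no number of sites can recover them.

So prepare six, expecting some to fail. In these fish the gel can be most stubborn along the central meridian, just where the streak lies. It may leave a continuous band looking like islands, with a peak half to a third of its true height. Remove it thoroughly without scraping, and go back over the centre. Before counting, check that the meridian is as well stained as the edge, and replace any retina that is pale over the likely peak.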